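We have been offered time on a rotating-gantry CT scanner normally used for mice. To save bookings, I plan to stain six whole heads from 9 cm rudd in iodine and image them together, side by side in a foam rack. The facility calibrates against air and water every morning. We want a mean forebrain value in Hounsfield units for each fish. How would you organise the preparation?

Begin by taking out all twelve lenses, before any iodine is added. This scanner also uses an X-ray tube, so heavily stained lenses will harden its beam, and their dark bands could cross neighbouring heads too. The morning calibration cannot undo such local errors. Open each eye slightly at the corneal rim, snip the lens free and withdraw it, keeping the eye cup in its socket. The skulls can remain whole. Give each head 50 mL of fresh 1% iodine and 2% potassium iodide (w/v) every day, and check penetration around day four.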